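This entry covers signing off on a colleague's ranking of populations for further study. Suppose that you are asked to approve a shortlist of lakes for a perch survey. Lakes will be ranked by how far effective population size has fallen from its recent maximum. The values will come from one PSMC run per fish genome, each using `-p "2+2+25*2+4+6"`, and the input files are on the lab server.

A recent maximum can be set by one artificial spike, and these runs all use a split first interval.

1. Request matching runs with `"4+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Splitting removes some spikes but has created others outside fish, so the unsplit baseline is a necessary precaution.
2. Overlay each fish's three curves to expose one-interval peaks that change with the pattern.
3. Exclude those peaks, since they would inflate the apparent fall. For persistent spikes, check data quality and withhold a score without independent support.
4. Approve a shortlist recalculated from declines that all three patterns show.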